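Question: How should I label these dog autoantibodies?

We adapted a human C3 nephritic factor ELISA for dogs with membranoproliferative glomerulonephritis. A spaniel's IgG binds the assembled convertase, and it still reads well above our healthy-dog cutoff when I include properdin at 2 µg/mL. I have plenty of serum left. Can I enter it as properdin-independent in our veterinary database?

Best answer: An antibody can bind detectably with added properdin yet stabilize serum convertases only when properdin is blocked. Leave the subtype undetermined for now.

Mix the spaniel's serum equally with normal dog serum and follow convertase decay with and without a properdin inhibitor, against matching healthy controls. Prolonged activity in both conditions means independent, while prolongation only under blockade means inhibited. For support, titrate ELISA properdin from zero to beyond 4 µg/mL, expecting inhibited antibodies to lose binding sooner. This rests on limited human evidence, so verify that your inhibitor blocks canine properdin and calibrate locally.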